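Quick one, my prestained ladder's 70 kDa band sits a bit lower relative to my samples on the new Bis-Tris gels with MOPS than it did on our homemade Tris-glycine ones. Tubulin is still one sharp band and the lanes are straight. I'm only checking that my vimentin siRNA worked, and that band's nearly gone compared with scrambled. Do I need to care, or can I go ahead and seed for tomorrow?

Go ahead and seed. Prestained markers carry dyes that make them migrate differently in Bis-Tris/MOPS and Tris-glycine, so a small shift is normal. Your knockdown comparison is between lanes on the same gel, and with similar tubulin in both, a nearly absent vimentin band means the siRNA worked.

When you label the blot, use the manufacturer's apparent sizes for Bis-Tris with MOPS, where the 70 kDa band is often listed at about 65 kDa.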